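When does no signal fail to mean no activity? Motor proteins on a microtubule give a strong diffraction line only if they are both attached and regularly positioned. A floppy mutant can coat the filament and still seem sparse.

Sticky bacteria, similarly, settle quickly only if they meet in suspension and build heavy clumps. Some show their cohesion only after being spun into a pellet. Each assay imposes a further condition, and undercounts whatever fails it.

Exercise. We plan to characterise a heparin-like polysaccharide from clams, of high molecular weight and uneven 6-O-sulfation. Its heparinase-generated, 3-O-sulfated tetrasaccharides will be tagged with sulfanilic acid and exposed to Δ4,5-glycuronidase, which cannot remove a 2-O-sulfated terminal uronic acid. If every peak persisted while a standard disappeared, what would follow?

Solution. Here too a property is visible only through an event with requirements of its own. A free 2-OH matches attachment or stickiness, while enzyme recognition matches order or clumping. Unrecognised molecules would make the clam fragments look uniformly 2-O-sulfated.

Bovine heparin tetrasaccharides of this kind often resist without that sulfate, probably partly through missing neighbouring 6-O-sulfate. The clam fragments may do likewise, so the position remains open.

Test it with 20 milliunits of Δ4,5 2-O-sulfatase for 24 hours at room temperature, alongside untreated and known sulfated controls. Truly sulfated peaks should lose 79.96 Da and change retention. Untagged, their maximum near 232 nm should lie about 2 nm below that of free-2-OH references. Require both results.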